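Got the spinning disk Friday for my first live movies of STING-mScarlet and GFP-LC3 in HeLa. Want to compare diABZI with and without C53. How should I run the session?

Image vehicle, diABZI, C53 alone and diABZI followed by C53 side by side in a glass-bottom chamber slide for two hours. Given before or with diABZI, C53 can trap STING before the Golgi, so lost LC3 puncta needn't mean channel block. This may not hold in HeLa, so check with a simultaneous-addition well. If possible, confirm beforehand that diABZI produces LC3 puncta in these cells, and time Golgi arrival.

1. Plate for 60% confluence on Friday. Use phenol red-free medium with serum, since starvation induces puncta, and equilibrate on the stage at 37°C with CO2.
2. Pick four fields per well at 60×. Choose dim cells with reticular STING and diffuse LC3, because overexpressed STING can activate spontaneously.
3. With hardware autofocus on, take five planes 1 µm apart every two to three minutes. Start at low power and 100 ms, leaving headroom because STING brightens as it clusters.
4. Record ten minutes of baseline, then gently add warm 5× diABZI to reach 1 µM.
5. Add 10 µM C53 or matched DMSO once STING concentrates at the Golgi, before LC3 puncta form.

Expect perinuclear STING within roughly 20 to 60 minutes, followed by nearby LC3 puncta. Delayed C53 should reduce the puncta while sparing Golgi exit, and C53 alone may produce STING puncta. If vehicle cells develop puncta or round up, reduce the light.

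Bring a spare slide for a second run, and fix the wells afterwards so that you can check STING against GM130 and have an endpoint even if focus drifts.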